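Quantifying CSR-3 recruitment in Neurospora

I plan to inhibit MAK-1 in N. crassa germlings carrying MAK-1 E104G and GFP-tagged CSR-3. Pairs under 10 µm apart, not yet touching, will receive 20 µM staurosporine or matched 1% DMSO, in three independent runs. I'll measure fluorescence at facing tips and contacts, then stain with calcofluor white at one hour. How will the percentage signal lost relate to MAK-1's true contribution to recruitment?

My first question is what makes this inhibition specific to MAK-1. E104G enlarges the ATP pocket to admit bulky inhibitors such as 1-NM-PP1, which most normal kinases exclude. Staurosporine needs no such opening. It inhibits many kinases at nanomolar concentrations, so even if only a hundredth of the 20 µM were available inside, I would expect effects on PKC and others. Matched DMSO cannot separate those from MAK-1 inhibition.

I also notice that the pairs haven't touched. Broad kinase inhibition will probably halt tip growth and signalling, so many will never form contacts. CSR-3 could then be absent because its recruitment site never formed, and calcofluor at one hour would not reveal which kinase was responsible.

The percentage lost will therefore most likely overestimate MAK-1's contribution, and could be nearly complete even if that contribution is small. I would use 1-NM-PP1 instead, with an identically treated CSR-3-GFP strain carrying wild-type MAK-1. I would also score tips and contacts separately, treating newly touching pairs to test recruitment at contacts.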